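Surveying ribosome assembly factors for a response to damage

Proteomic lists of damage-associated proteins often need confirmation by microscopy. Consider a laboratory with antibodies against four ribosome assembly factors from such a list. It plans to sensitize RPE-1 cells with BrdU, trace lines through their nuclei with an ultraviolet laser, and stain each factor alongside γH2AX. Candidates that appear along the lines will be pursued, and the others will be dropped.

A laser stripe is visible only when enough protein gathers there to stand out within the nucleus. Ribosome assembly factors often reside mainly in nucleoli, which dominate the image and probably leave little protein free to reach the lesion. Direct staining may therefore eliminate a true responder.

Begin by staining each candidate in undamaged cells. Where nucleoli dominate, pilot a one-hour treatment with 40 nM actinomycin D, which preferentially inhibits ribosomal RNA synthesis by polymerase I. Adjust to the lowest concentration that shifts signal into the nucleoplasm. Higher doses also inhibit polymerase II and can impair the recruitment being sought. Continued nucleoplasmic incorporation of ethynyl uridine shows that transcription there remains active.

Apply this pretreatment before irradiating, and keep the drug in the imaging medium. Fix at several times, including 30 minutes, and count the fraction of γH2AX stripes containing the candidate. Include an irradiated dish without drug, and an unirradiated dish with drug to reveal background γH2AX.

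Support for this approach is qualitative and comes from EXOSC10 in HeLa cells, so every candidate needs its own pilot.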